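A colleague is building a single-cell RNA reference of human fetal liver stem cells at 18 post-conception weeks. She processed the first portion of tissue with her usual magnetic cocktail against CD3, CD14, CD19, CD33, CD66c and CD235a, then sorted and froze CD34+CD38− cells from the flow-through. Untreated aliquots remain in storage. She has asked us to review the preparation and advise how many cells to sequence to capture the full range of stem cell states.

The depletion needs checking before a sequencing target is chosen. CD66c and CD33 are widespread on fetal liver CD34+ cells at this stage, despite their reputation as myeloid markers. Stem cells may therefore have stayed on the magnet, and sequencing more of the flow-through cannot restore a state that was removed.

She should thaw untreated cells, block Fc receptors and stain each cocktail marker in a separate channel alongside CD34, CD38, CD45RA, CD90 and CD49f. Fluorescence-minus-one controls on these cells should define positivity, since even the main peak may be stained. For each donor, she should gate CD34+CD38−CD45RA−CD90+CD49f+ cells without lineage exclusion and calculate the fraction carrying each marker.

Unless that fraction is negligible for CD66c and CD33, she should repeat the preparation without them and label the existing material as a selected subset. She can then size the run around the rarest population she needs. The evidence for broad expression is limited and does not show that CD66c+ cells engraft, which would take functional testing of sorted fractions.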